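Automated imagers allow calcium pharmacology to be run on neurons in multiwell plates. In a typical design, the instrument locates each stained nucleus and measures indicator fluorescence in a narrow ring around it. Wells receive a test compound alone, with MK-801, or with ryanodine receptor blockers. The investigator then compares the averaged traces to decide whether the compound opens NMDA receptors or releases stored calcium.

A perinuclear ring samples only the store-rich soma. Its signal may resist MK-801 and vanish under store blockade while considerable calcium enters through NMDA receptors, probably along neurites. Add a neurite mask and another covering all cellular area, confirm that both detect NMDA responses, and test several concentrations. Because the neurite explanation remains unproven, check negative findings by measuring ten-minute ⁴⁵Ca uptake in parallel wells, subtracting the matching vehicle or blocker-only control. If MK-801 prevents the evoked uptake, NMDA receptors contribute, however the rings behaved.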